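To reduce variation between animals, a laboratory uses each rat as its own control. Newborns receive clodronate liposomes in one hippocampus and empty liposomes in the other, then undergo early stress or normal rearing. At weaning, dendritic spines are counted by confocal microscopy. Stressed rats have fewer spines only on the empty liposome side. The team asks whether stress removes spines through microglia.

Both hemispheres received a needle and particles that microglia ingest. The control side's loss therefore equals the effect of stress alone plus any interactions with surgery and liposomes. Depletion could erase all three, so pairing cannot isolate the first.

To separate them, add saline-injected and wholly uninjected rats under both rearing conditions. Compute stressed minus normal spine density for each treatment. The uninjected difference estimates stress alone, saline minus uninjected gives the surgical interaction, and empty minus saline gives the liposome interaction. These interactions remain hypothetical, so judge each by its confidence interval.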